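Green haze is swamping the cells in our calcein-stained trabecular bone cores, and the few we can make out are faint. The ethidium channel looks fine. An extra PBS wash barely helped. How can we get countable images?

My best bet is that calcein AM is being cleaved outside the cells by esterases in residual serum or marrow, which would explain both the haze and the faint cells. Washing before staining matters most.

1. Flush out loose marrow gently with warm PBS, then wash three times for 10 minutes with rocking. Stain in serum-free, phenol red-free medium with about 4 µM calcein AM for 45 to 60 minutes at 37°C, rinse and image promptly.

2. The stock may have hydrolysed, which looks much the same. Dissolve a new vial in anhydrous DMSO and dilute it just before use. Free calcein binds bone mineral, so it won't readily wash out afterwards.

3. Autofluorescence and out-of-focus light may be adding to it. Halve the core and take confocal stacks, starting below the saw-damaged surface.

To tell these apart, image an unstained core at the same settings, where haze means autofluorescence. Then check a drop of freshly diluted dye, which should be nearly dark, and try it on cultured cells. If they stain brightly, the stock is fine and carryover is the likely cause.

If green remains unusable, pair Hoechst with your working ethidium stain and count live cells as total nuclei minus dead ones. For osteocytes specifically, LDH staining of unfixed thick sections is a good alternative.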